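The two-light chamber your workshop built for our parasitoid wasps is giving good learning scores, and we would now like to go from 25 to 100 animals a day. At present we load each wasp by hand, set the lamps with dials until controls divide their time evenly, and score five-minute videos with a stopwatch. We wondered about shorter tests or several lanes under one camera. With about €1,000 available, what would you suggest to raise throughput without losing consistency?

I'd build six lanes under one camera, automate the scoring and keep the five-minute test. A hundred wasps then takes 17 runs, or about four hours with loading and cleaning. Shorter tests save little, and lamps balanced over five minutes may not be balanced over the first two.

Allow roughly €300 for a monochrome camera and lens, €150 for an infrared backlight and filter, €300 for two removable lane blocks and €150 for constant-current lamp drivers with recordable settings, leaving €100 spare. Keep your present chamber dimensions, with opaque, sealed dividers. Individual loading tubes behind a shared sliding gate let you prepare one block while the other runs.

Free software such as ToxTrac can handle the tracking. Check it against about 20 hand-scored videos. Balance the lamps with controls once in the new setup, record each colour in each lane with a photodiode, and check those readings daily instead of retuning. Spread trained and control wasps across lanes, alternate the colour sides and clean between runs.

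Before switching, compare about 25 trained and 25 control wasps in each apparatus to catch any large shift. If you still want shorter tests, rescore existing videos minute by minute, and shorten only if both the control balance and the learning effect hold.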